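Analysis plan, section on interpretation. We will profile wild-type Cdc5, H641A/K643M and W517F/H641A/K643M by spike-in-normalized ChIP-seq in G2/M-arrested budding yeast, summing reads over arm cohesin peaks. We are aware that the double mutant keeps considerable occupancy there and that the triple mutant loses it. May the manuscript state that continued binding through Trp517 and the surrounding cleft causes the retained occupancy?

We may offer that only as the likeliest explanation, since the extra substitution could instead destabilize or misfold the protein. We can say outright that H641A/K643M is a partial allele, keeping around 50–70% of cohesin-site signal, while W517F/H641A/K643M keeps almost none. Matching soluble levels on a blot will establish abundance alone.

To confirm docking with the kinase unaltered, we will add Scc1-S183A/S194A/S195A/S219A/S220A, which displaces Cdc5, and verify its chromosome binding. We will judge docking dependence from the triple and Scc1 mutants, and write that the remainder "most likely reflects surviving cleft contacts."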